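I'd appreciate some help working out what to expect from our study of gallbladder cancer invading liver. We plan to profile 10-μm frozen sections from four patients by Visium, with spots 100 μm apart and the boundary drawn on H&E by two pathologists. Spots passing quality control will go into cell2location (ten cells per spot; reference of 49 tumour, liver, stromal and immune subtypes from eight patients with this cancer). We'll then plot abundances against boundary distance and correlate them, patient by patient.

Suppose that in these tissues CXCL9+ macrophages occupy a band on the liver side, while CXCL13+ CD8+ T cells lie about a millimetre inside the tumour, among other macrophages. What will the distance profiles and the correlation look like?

Expect two separate peaks in each patient, with CXCL9+ macrophages highest on the liver side and CXCL13+ CD8+ T cells highest about a millimetre inside the tumour. Their spot-by-spot correlation should be near zero or negative. It need not be strongly negative, because many spots will contain little of either.

Each spot pools several cells, so could unmixing make the two appear together? A millimetre is about ten spot spacings, far beyond the reach of pooling within a spot or small errors in the drawn boundary. To create real overlap in the estimates, cell2location would have to mistake much of the tumour's macrophage population for the CXCL9+ subtype. With a detailed reference from the same cancer, it has other subtypes to assign that RNA to, and the CXCL9 programme helps distinguish them. Shared macrophage genes may leave a small shoulder under the T cell peak, but that is unlikely to rival the true band.

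The T cells should instead correlate positively with the other macrophages among which they sit.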